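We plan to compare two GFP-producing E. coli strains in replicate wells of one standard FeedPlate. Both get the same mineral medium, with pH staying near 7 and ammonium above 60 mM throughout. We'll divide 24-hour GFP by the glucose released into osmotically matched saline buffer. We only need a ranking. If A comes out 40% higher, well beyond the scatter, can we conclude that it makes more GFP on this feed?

Your denominator comes from a different liquid than your cultures do, which is risky whenever an ingredient changes what the feeder supplies. Ammonium does so in these plates, roughly halving measurable glucose, so the saline figure will be about twofold high.

To upset a ranking, though, the error must differ between strains. The ammonium effect is flat above about 20 mM, and both cultures stay well over that, even if one consumes more nitrogen. Both therefore get the same feed, and the shared denominator cancels in their ratio. Yes, you could conclude that A makes about 40% more under these conditions. Run the comparison as designed.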